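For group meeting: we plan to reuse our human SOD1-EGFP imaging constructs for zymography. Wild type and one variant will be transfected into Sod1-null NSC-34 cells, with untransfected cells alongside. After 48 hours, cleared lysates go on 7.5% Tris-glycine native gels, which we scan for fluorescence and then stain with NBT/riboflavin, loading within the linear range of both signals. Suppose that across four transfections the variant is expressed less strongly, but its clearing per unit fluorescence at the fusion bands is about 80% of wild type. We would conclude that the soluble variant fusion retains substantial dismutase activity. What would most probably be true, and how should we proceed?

Clearing at a fluorescent SOD1 fusion band would normally mean that the fusion is active. For a nearly inactive variant to give 80% of the wild-type ratio, something else would have to supply the clearing, or fluorescence would have to undercount the variant badly.

The strongest candidate would ordinarily be a heterodimer with endogenous mouse SOD1, but the null background removes it. Mitochondrial SOD2 remains and could migrate near the fusion, where a constant background would flatter the less abundant variant. The untransfected lanes already test this, since they would show clearing at that position. EGFP itself is an unlikely source of comparable clearing, given how efficiently copper-loaded SOD1 removes superoxide.

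The denominator also looks reasonable. Both constructs carry the same fluorophore, have the same time to mature, and are scanned before staining, with both signals in their linear ranges. EGFP can remain fluorescent when attached to misfolded or metal-free SOD1, but that would lower the ratio rather than create apparent activity. Clearing the lysate discards aggregates, which would matter for a claim about all the variant protein in the cell. The proposed conclusion, however, is confined to the soluble fusion.

Most probably, then, the soluble variant fusion does retain substantial dismutase activity, although the assay may not distinguish 80% from fully wild-type activity. Proceed with the existing constructs and planned controls, and report the ratio with its spread across the four transfections, giving the lower expression as a separate observation.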